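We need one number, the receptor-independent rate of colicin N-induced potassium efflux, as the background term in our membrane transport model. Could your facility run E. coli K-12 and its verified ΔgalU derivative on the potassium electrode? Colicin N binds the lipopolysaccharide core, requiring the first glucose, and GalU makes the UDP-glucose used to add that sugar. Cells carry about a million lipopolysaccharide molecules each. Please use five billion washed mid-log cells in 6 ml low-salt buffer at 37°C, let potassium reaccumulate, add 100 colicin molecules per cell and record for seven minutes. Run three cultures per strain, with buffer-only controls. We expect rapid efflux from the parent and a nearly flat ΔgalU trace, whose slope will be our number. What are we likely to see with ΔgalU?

I'll check the dose first. Five billion cells at 100 molecules each is 5 × 10¹¹ molecules in 6 ml, about 0.14 nM. Roughly one open channel can drain a cell, so the parent should respond clearly. The cells should hold enough potassium to raise the bath by tens of micromolar or more, which is measurable. Buffer-only controls cover drift and spontaneous leak, including any extra leak from the mutant's envelope.

The flat trace depends on ΔgalU having no receptor. But GalU supplies the sugar donor, while WaaG attaches the glucose, and WaaG is still present. Verifying the deletion doesn't establish that UDP-glucose is absent. K-12 also has GalF, a GalU paralogue with weak activity in the same reaction, so I expect a trickle of donor could still reach the core.

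How much would matter? With a million lipopolysaccharides per cell, just 1% glucosylation leaves 10,000 receptors, a hundred for every colicin added. Even 0.01% matches the dose. Fewer receptors should slow capture, so I can't assume the parent's rate, but only a few toxin molecules per cell need to succeed. A core that looks fully truncated on a gel could still support substantial efflux.

So I expect ΔgalU to show real colicin-induced efflux, probably slower or more delayed than the parent's, instead of a reliably flat trace. The residual glucose is unmeasured, but that means even a shallow slope couldn't be assigned to receptor-independent entry.

I'd run the same protocol with ΔwaaG, which cannot attach the first glucose whatever the donor supply, and take its buffer-subtracted slope as the background term. Since core truncation can lower OmpF, which colicin N needs for entry, I'd check OmpF against the parent before that number goes into the model.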